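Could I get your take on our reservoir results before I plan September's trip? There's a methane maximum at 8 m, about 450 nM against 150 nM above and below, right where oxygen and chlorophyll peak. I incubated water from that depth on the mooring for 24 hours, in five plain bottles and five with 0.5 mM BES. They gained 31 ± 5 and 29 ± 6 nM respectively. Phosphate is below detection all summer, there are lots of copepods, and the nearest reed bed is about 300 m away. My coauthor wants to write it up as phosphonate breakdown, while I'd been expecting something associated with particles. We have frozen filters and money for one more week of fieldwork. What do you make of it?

Your coauthor's mechanism is my best bet, but the data don't establish it, and you could both be right, since phosphonate degraders also live on particles. You have net production of about 30 nM a day in oxygenated water, enough to build the 300 nM excess in ten days before losses. That makes the reeds unnecessary as an explanation, though they could contribute.

BES had no detectable net effect, but that doesn't rule out methanogens. At 0.5 mM it may not inhibit them inside aggregates or copepod guts. It can also stimulate methane production in lit, oxygenated water, possibly through photosynthetic bacteria, which could mask real inhibition. Undetectable phosphate favours phosphonate use, while the chlorophyll peak also fits direct production by phytoplankton.

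Before travelling, test the filters for phnJ and mcrA, including transcripts if preservation allows. Genes alone show only potential, but finding no mcrA with a sensitive assay would support a minor role for methanogens. Then use the week for these experiments, in priority order, with five bottles per treatment:

1. Compare untreated water with additions of phosphate (about 5 µM), carbon-13 methylphosphonate (about 1 µM) and both, for 48 to 72 hours. Suppression of the native rate by phosphate would be your strongest evidence, since label conversion shows only capacity.

2. Compare whole water with 200 µm, 3 µm and 0.2 µm filtrates, plus concentrated particles and added copepods. Measure chlorophyll in each, because filtering also removes algae. Production in the finest filtrate suggests chemistry.

3. Pair light and dark bottles on the mooring to test for light dependence. If you repeat BES, run it in both, since a decrease only in darkness would hint at masking in the light. Include it in sterile filtrate too, to check for abiotic production.

4. Profile methane and temperature at four or five stations towards the reeds. Concentrations rising shoreward along the same density layer would indicate lateral supply.

Freeze fresh filters for RNA at the start and end of the phosphate experiment, as falling phnJ expression alongside falling production would make a persuasive paper. Check the untreated ones for mcrA transcripts too. Until then, I'd describe this as oxic methane production with no detectable net effect of 0.5 mM BES, leaving the source open.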